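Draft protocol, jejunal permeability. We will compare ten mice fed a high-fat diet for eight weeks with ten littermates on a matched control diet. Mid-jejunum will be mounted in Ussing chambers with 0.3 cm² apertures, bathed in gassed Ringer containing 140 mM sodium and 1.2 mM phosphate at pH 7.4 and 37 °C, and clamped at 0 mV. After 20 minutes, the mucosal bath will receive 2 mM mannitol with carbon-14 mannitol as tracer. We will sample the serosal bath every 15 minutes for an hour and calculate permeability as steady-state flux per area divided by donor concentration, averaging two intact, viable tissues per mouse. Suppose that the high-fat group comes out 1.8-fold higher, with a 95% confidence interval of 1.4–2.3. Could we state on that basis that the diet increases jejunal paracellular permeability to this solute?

The inference depends on whether labelled mannitol crosses mainly between cells. For a solute with a saturable carrier, a low donor concentration favours transcellular transport, while a very high one lets diffusion dominate but introduces osmotic effects. Mannitol has no appreciable carrier-mediated uptake in the jejunum, so there is no carrier to swamp, and 2 mM adds less than 1% to a typical Ringer osmolarity of about 300 mOsm/L. The sodium and phosphate in the bath support their own transporters, but these do not carry mannitol. It is also uncharged and poorly metabolized by mammalian tissue, so neither electrical driving forces nor labelled metabolites offer a likely alternative explanation.

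Timing could matter in either direction. Sampling too early captures the lag while tracer fills the tissue, whereas sampling too late captures deterioration. An experiment lasting about 80 minutes is within the usual working period for mouse jejunum, and the calculation specifies steady-state flux from intact, viable tissues. A smaller aperture would increase the share of edge damage and a larger one would be difficult to cover, but 0.3 cm² is conventional and the same in both groups. Nothing stated suggests diet-specific mounting damage.

Diet could alter villus architecture, and hence the amount of junction behind each square centimetre of aperture. That would bear on why permeability rose, but the proposed statement does not attribute the rise to a particular junctional change, and permeability per unit tissue area would still be higher. The comparison is also sound, since littermates and a matched diet support attribution to the diet, and averaging the two tissues keeps the mouse as the unit. The interval of 1.4 to 2.3 lies well clear of no effect.

The statement would therefore be justified, with high confidence and without further controls. Eight weeks of high-fat feeding could be reported to increase mid-jejunal paracellular permeability to mannitol, measured ex vivo, by 1.8-fold (95% confidence interval 1.4 to 2.3).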